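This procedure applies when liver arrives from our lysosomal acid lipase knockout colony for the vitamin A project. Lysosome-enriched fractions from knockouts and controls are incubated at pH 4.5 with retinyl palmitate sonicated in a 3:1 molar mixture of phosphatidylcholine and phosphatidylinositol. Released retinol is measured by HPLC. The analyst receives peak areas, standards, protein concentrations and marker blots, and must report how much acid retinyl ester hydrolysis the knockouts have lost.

The standard approach compares total rates between genotypes, which can understate the deficiency when phosphatidylcholine is the sole emulsifier. Lysosomal acid lipase is then poorly activated, and other lipases obscure its absence. Our emulsion contains negatively charged phosphatidylinositol, so that flaw does not apply. Follow the standard comparison.

1. Inspect the marker blots for comparable lysosomal enrichment, because fatty livers can fractionate badly.
2. Convert peak areas to retinol amounts using standards from the same run, because detector response can drift.
3. Subtract the substrate-only and sample-only blanks, since both the reagent and the liver can contribute free retinol.
4. Divide by incubation time and protein mass so that preparations share a common scale.
5. Average replicate tubes within each animal, because the mouse is the independent unit.
6. Report both group means and their difference with a 95% confidence interval, so readers can judge the size and precision of the loss. Include any remaining knockout activity, since liver has other acid hydrolases.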